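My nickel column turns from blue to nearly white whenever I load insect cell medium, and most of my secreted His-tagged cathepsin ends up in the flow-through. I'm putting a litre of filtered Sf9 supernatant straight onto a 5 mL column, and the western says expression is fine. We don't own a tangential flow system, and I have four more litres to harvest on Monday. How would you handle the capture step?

The medium is stripping the nickel, as insect media contain chelating components, and their pH of about 6.2 weakens His-tag binding further. I would order a strip-resistant resin today, such as Ni Sepharose excel (prepacked as HisTrap excel), and load Monday's harvest directly.

- Spin out cells at 500 to 1,000 g, clarify at about 10,000 g and filter.
- Load a 5 mL column at about 5 mL/min in the cold, without imidazole. Four litres takes roughly 13 hours, so make sure it cannot run dry overnight.
- Wash with 20 column volumes of 20 mM phosphate, 500 mM NaCl and 10 mM imidazole at pH 7.4, then elute with 300 to 500 mM imidazole.
- Exchange promptly into storage buffer. Many mature cathepsins are unstable above neutral pH, while proenzymes tolerate it but can self-activate in acid.

Test 50 mL first, using your old flow-through if you kept it, and blot the load, flow-through and eluate. If binding is poor, bring the medium to pH 7 to 7.5. Do that before the final spin and filtration, because raising the pH can precipitate salts.

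If the resin won't arrive in time, there are three good alternatives.

- My first choice is to add 50 mM Tris at pH 8, 1 mM nickel chloride and 5 mM calcium chloride, provided your protein tolerates the pH. This saturates the chelators. Stir for 30 minutes, spin out the heavy precipitate, filter and load onto your column, stripped and recharged. Check on a small sample that the protein stays soluble.
- Dialysis against two or three changes of ten volumes of buffer is gentler and reliable, though bulky at this scale.
- Ammonium sulfate at 70 to 80% saturation shrinks the volume before dialysis, but needs about 2 kg of salt and plenty of centrifuging.

Keep all flow-through until you've seen the blot. The first litre's protein is probably recoverable too, if it has stayed cold.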